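It seems safe to assume that microbes will eat an isotope-labelled food as promptly as the ordinary version. However, methane-producing cultures given carbon-13 hexadecane can run many weeks behind, and nobody knows why. Harvesting on the usual date may then recover too little labelled DNA to identify the consumers.

Similarly, two days is enough for resistant laboratory E. coli to form colonies near most antibiotics. With sulfonamides they grow so slowly that the zone is still bare, and plates need about a week. In each case, a familiar schedule hides an ability that takes longer to show.

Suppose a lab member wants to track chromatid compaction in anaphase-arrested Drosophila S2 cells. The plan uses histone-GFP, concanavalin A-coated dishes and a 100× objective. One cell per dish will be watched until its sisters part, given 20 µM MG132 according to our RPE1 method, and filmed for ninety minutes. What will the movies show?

This plan carries a response time from one system into another, where a longer lag would pass for no effect. The RPE1 method is the familiar schedule, and the re-forming nucleus is the bare plate. Expect normal exits, which would falsely suggest a bad batch of drug. MG132 acts about 30–60 minutes too late for onset dosing in S2 cells, probably because it enters slowly. Longer incubation helps the microbes, but anaphase will not wait, so dose in advance.

1. Mark many metaphase cells in drug-free medium and acquire a baseline round.
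2. Add MG132 to 20 µM without waiting for anaphase, note the time, and leave it in.
3. Image all positions about every five minutes for at least an hour.
4. Keep cells that enter anaphase 30–60 minutes after addition. This window is thinly documented, so verify that their chromatids stay condensed long after untreated cells have exited.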